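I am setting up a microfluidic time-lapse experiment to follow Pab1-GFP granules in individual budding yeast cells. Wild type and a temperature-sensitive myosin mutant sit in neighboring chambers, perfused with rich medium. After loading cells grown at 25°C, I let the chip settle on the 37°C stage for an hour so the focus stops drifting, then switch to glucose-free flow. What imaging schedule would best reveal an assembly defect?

Your settling period gives the cells an hour at 37°C, which can suppress starvation granules in both chambers and hide a defect. Equilibrate the hardware before loading. Then supply prewarmed glucose medium, allowing about 10 minutes at 37°C including loading, switch to warm glucose-free flow and image every minute or two. An hour at 33°C is an alternative.

These timings are not established for chips, so compare wild type against a 25°C run. If few cells respond, shorten or cool the hold instead of extending the glucose-free flow.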